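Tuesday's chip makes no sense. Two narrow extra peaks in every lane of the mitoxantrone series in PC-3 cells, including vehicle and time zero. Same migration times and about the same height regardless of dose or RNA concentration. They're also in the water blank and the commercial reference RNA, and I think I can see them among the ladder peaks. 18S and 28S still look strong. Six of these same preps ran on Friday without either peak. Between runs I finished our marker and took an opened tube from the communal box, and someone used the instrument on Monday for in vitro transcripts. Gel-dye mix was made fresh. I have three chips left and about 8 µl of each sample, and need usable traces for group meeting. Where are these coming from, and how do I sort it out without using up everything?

My best bet is that the communal marker is contaminated, perhaps with someone's in vitro transcripts. Marker goes into every sample and ladder well at the same volume, which would explain the constant peak heights. Your RNA is almost certainly fine, given the blank and Friday's traces.

Carryover on the electrodes from Monday comes second, although that usually varies more between wells. Contaminated gel or dye stock is a distant third, since it tends to cause background or irregular spikes.

1. Ask for Monday's traces, and whether that person used the communal marker. Two transcripts matching your peaks would identify the contaminant, though not its route.
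2. Set that tube aside and get unopened marker for the same assay, plus fresh nuclease-free water and a fresh ladder aliquot.
3. Clean the electrodes. Assuming this is a Bioanalyzer Nano assay, use 350 µl RNaseZap in a cleaning chip for one minute, then water in another for ten seconds, and let them dry for ten seconds.
4. Heat 2 µl aliquots at 70°C for two minutes, chill them and load 1 µl. That leaves about 6 µl of each stock.
5. Run one chip with your nine most important samples, the reference RNA and two water blanks. Use new marker everywhere except one blank, which gets the communal marker.

If only that blank has the peaks, discard the communal tube. You then have nine usable traces and two chips for the rest. If every lane is clean, it was probably carryover, and you can carry on. If the peaks persist everywhere, remove and deep clean the pin set following the manual, dry it completely, and use gel and dye from another kit for chip two. Should that fail, take the last chip to another instrument.

For group meeting, Friday's traces and Tuesday's overlaid with the blank make a reasonable fallback. Leave off Tuesday's RINs, since extra peaks can distort them.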